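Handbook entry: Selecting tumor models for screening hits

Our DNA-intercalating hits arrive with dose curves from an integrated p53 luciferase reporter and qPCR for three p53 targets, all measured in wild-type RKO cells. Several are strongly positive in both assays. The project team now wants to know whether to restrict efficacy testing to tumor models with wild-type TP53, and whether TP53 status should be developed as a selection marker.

Restricting the models assumes that the hits need p53. These data cannot show that, because nucleosome disruption can turn on reporter and targets alike without it. You could exclude useful mutant models.

1. Rerun both assays in matched wild-type and p53-knockout RKO cells over closely spaced doses. This comparison matters most, because it directly tests the assumption.
2. Include etoposide, which leaves histones in place and should lose its reporter response in the knockout. Doxorubicin cannot serve, since it damages both DNA and chromatin.
3. Calculate treated/vehicle and treated minus vehicle per cell, using readings above background. Equal ratios can conceal much lower output in the knockout.
4. Keep TP53 status as a candidate marker where knockout abolishes induction, since that response requires p53.
5. Retain p53-deficient models where induction persists, and assay FACT movement into the chromatin pellet alongside γH2AX to distinguish chromatin damage from DNA damage.
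6. Measure killing in both genotypes before excluding models, because transcription does not establish efficacy.

Experience varies among laboratories, so check each hit individually.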